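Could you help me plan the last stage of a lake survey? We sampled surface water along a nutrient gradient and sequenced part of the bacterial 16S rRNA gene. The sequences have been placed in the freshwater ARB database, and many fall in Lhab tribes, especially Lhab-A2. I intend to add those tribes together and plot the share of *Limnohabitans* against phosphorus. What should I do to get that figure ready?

Hold off on adding them together. Lhab-A2 appears to contain both true *Limnohabitans* (LimD) and relatives of *Polaromonas*, so your total could be inflated, by an amount nobody can predict. These genera differ at so few positions that slight misalignment of the references can blur them.

Begin by exporting references from across your tribes. Supplement them with nearly complete sequences of cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and all other neighbouring genera. Then discard the existing gaps and run references and survey sequences through MAFFT together.

Infer maximum likelihood and Bayesian trees under the best-fitting model. Do the same for the original alignment and for a version cut to your amplicon. Believe the realigned groups that keep their support at both lengths, and wherever a tribe divides, note which side takes your sequences.

If your reads cover the R-BT065 and Rho-BAL47 probe sites, expect both targets in LimD and neither in the *Polaromonas* relatives.

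Plot only stable assignments with consistent signatures. List the remainder, including the unresolved Lhab-A4, as Comamonadaceae with their tribe labels.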